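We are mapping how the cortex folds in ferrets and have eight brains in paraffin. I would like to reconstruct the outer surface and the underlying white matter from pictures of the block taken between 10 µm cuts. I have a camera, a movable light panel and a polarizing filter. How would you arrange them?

Most people would shoot head-on, which captures buried folds, and then switch to exact Brewster geometry, which captures mostly blade scratches. Use the latter only to begin: put panel and camera on opposite sides, 57° from normal, with the filter passing s-polarization. Now elevate just the panel a few degrees, aiming downward. Adjust until anatomy is distinct but uncut folds remain invisible, and tolerate leftover scratches. Label tissues by location, as their brightness order can flip. Experience with this is limited, so compare your ferret outlines with stained sections.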